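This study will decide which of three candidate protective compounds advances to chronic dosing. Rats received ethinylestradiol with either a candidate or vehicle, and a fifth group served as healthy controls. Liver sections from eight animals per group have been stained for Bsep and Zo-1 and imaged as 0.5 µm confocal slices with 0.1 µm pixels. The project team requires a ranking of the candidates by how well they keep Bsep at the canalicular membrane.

**Endpoint.** Candidates will be ranked on the Bsep ratio M/(N + F). M covers 0.5 µm centered on each Zo-1 peak, N the adjoining 0.5 µm outward, and F 1 µm of deeper cytoplasm, each summed over both sides. Higher values indicate better retention.

**Rationale.** The canalicular center will be excluded. Its brightness probably depends on whether the slice meets lumen or microvilli. Center/cytoplasm and inside/total scores understate group differences and could cause us to discard a partly protective compound.

**Sampling.** Profiles measuring 8 by 0.3 µm will cross straight, unbranched canaliculi at right angles. Eligibility will depend solely on Zo-1, which must show flat tails, peaks separated by 0.8–2.5 µm and matched within 15%, and a valley under 20% of the smaller peak. Each image will contribute its top 20–30, weighting symmetry and valley depth equally.

**Decision.** Animals will be the replicates. Because evidence favoring this endpoint is limited, ranking will proceed only if healthy controls agree and ethinylestradiol with vehicle lowers the ratio. Whole-profile variance will provide a secondary check.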